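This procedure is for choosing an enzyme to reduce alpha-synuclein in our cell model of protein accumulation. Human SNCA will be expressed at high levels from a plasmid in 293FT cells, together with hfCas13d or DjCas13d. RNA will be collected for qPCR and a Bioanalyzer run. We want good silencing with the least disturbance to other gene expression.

1. Cotransfect untargeted mCherry, because rRNA usually cannot separate these enzymes. With abundant targets, DjCas13d keeps rRNA whole yet perturbs hundreds of genes, far more than hfCas13d. Traces may even invert the order, a caution resting on one guide.
2. Give each enzyme non-targeting wells to define its starting brightness.
3. Verify silencing at 48 hours and compare percentage mCherry losses, since a smaller loss indicates less disruption. For endogenous targets, where this is unvalidated, sequence instead.
4. Among adequate silencers, select the one that better preserves mCherry, and adopt it only if triplicate RNA-seq supports it.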